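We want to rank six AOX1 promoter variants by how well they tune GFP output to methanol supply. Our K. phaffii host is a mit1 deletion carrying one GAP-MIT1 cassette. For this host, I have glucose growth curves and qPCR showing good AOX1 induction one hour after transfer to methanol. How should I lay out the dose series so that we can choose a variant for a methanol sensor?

Change the host before ranking anything, because its Mit1 supply could distort all six curves. Methanol normally raises MIT1 expression steeply, and one GAP cassette cannot keep pace. Induction may look good at one hour, yet weaker target expression and slow growth follow. More cassettes can repair growth while leaving the concentration response abnormal, and your sensor depends on that response.

1. Complement the deletion with MIT1 under its own promoter.
2. Compare this strain with your present host, measuring MIT1, AOX1, DAS and FLD1 RNA before transfer and hourly through hour four. Normalize to ACT1, with the glucose-grown native-promoter strain as the common calibrator.
3. Track growth and supernatant formaldehyde over several days. Lingering formaldehyde suggests that production and consumption are out of balance.
4. Confirm that endogenous AOX1 and DAS peak near 0.1% in the new host by sampling after two to three hours in 0, 0.01, 0.1 and 1% methanol.
5. Integrate each reporter singly at the same locus in that host, and rank the variants across those concentrations beside the unmodified AOX1 promoter.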